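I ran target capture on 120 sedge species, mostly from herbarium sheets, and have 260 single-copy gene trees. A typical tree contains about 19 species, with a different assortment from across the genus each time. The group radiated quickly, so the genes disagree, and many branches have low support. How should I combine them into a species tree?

Run Asteroid and unweighted ASTER alongside ASTRAL-III on your original gene trees, and flag conflicting clades. Your genes lack about 84% of species, scattered throughout. Hybrid weighted ASTRAL beats ASTRAL-III at 20–60% random missingness, but can fall behind around 80%, even with noisy trees. Asteroid is usually the most accurate of the three, while ASTRAL-III can become unreliable above 90%. Had your loci been confined to clades, I would choose support-weighted ASTRID. Evidence for the reversal is narrow, so check it by simulating genes with your own absences.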